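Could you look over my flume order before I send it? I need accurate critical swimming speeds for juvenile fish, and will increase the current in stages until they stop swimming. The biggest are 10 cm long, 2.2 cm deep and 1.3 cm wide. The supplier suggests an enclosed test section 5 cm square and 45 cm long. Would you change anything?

Order an 11 cm square section and keep the length. Your fish's cross-section, A = π × depth × width/4, is about 2.25 cm², blocking 9% of the proposed one. That is conventionally acceptable, but speeds can come out over a fifth low despite ample tail clearance, and the standard correction restores little. Calculate the side as √(A/b), with blockage b = 0.02, and round up. If necessary, 7 cm keeps you under 5%. That ceiling is precautionary and the evidence covers one species, so check it against the wider section with size-matched fish.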